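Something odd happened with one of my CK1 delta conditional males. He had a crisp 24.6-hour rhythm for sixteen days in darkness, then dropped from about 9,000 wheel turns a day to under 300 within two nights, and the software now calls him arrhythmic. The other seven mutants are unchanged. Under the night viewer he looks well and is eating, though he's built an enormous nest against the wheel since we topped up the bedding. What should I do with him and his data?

The nest has almost certainly jammed his wheel, so keep him in the study.

1. Under the night viewer, spin the wheel and confirm that counts register. If it turns freely without counts, check the sensor and cable.
2. Move the nest clear, remove excess bedding and log the time. Check the other cages too.
3. Record another 10 to 14 days. Onsets returning near the extrapolated 24.6-hour line mean his clock kept running.
4. If he ignores a working wheel, weigh him, check his feet, ask for a veterinary look and switch to a motion sensor.

Keep the sixteen good days for his period estimate. Once you confirm the fault, mark the gap as missing data for technical reasons, and do not score him as arrhythmic.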